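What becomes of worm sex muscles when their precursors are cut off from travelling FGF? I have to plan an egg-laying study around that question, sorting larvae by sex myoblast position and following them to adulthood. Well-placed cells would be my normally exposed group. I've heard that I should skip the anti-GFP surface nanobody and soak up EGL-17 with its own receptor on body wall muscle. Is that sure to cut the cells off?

No. The receptor sink works in this system, but it only reduces the supply. It collects EGL-17 on muscle near the source, and I should expect about half the myoblasts to be misplaced. Even those that arrive correctly contain less ligand, so my "normally exposed" group would be nothing of the kind. That group has to come from animals without the sink.

Skipping the nanobody is still right. Morphotrap on this muscle doesn't visibly capture YPET-tagged EGL-17, and migration stays normal despite needing dispersal. Any egg-laying result built on it would say nothing about losing travelling FGF.

Since I want dispersal blocked, I need the endogenous ligand tethered, as in egl-17::mNG::nlg-1TM. That disrupts migration in essentially all sex myoblasts. Tethering alters the protein, so I'll include the activity control: expressed in muscles touching the myoblasts of otherwise wild-type worms, the tethered form disrupts migration just as free ligand does.

I'll compare egg laying between tethered animals and free-ligand egl-17::mNeonGreen controls, and treat sink animals as a separate, partly depleted group wherever their myoblasts sit.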